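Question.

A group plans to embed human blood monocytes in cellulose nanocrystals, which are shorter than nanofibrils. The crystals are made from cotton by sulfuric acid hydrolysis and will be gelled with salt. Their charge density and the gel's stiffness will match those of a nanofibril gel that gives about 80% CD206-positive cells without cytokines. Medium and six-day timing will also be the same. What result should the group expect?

Model answer. One material is standing in for another because two bulk measurements agree. Such agreement does not establish biological equivalence, because the same amount of charge can be carried by different chemical groups, and cells may respond differently to each.

Hydrolysis in sulfuric acid leaves sulfate groups on the crystals. I would therefore suspect a yield well below 80%, which the group might wrongly blame on particle length.

That direction comes from what is known of nanofibrils, and cannot be deduced, since the mechanism is unresolved. At comparable stiffness and substitution, sulfated fibrils give only about 25% positive cells, carboxylated fibrils about 40%, and phosphorylated fibrils about 80%. Crystals may behave differently. Comparing sulfated and phosphorylated crystals at matched stiffness, within each donor, should show whether the group matters there too.

If the aim is simply a high yield, they should use phosphorylated nanofibrils at about 0.5%. To preserve that concentration, they should add 10× PBS at 1:19 by volume, and then concentrated cells at 1:20.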